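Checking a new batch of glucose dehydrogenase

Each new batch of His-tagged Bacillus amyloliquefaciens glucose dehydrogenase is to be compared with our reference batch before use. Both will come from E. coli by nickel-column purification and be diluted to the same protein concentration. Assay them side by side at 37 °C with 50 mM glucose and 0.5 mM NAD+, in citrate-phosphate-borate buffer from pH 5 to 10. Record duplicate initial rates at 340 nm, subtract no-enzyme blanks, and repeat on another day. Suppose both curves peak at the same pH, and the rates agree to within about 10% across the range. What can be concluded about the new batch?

The buffer is not entirely inert, since borate complexes with the ribose groups of NAD+ and with glucose, especially at alkaline pH, and ionic strength varies across the series. These effects could shift the apparent optimum or change rates relative to a Tris assay. Here, however, both batches are the same protein and meet the same buffer and substrate concentrations at each pH. The effects should therefore cancel, and concealing a bad batch would require an implausible compensating difference across the whole range.

What need not cancel is material carried over from each purification. Residual imidazole can bias protein measurement at 280 nm, and salt can stabilize the active tetramer of Bacillus glucose dehydrogenases at alkaline pH. However, dilution into the assay should leave little of either, and a protein measurement error would have to offset an activity difference almost exactly. With the same purification method and properly blanked protein measurements, neither is a likely explanation for the agreement.

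The new batch can be considered equivalent to the reference in specific activity and pH dependence, to within about 10%, under these assay conditions. It is reasonable to accept it for use. The shared optimum and absolute rates apply to this buffer at 37 °C with 50 mM glucose and 0.5 mM NAD+, but that does not weaken the batch comparison.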